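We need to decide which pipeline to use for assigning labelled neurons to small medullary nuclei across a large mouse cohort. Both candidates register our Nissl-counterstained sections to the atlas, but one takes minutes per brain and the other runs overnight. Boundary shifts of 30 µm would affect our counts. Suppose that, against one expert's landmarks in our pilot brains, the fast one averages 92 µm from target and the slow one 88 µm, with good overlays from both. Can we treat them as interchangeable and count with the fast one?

Each of those distances arises from two acts: a person places a mark, and software carries it into the atlas. Both contribute error, and once registration is good enough, placement dominates. Pipelines with different accuracy can then score almost alike. In hindbrain sections simulated from a Nissl atlas, expert error can be about four times that of an accurate algorithm. Placement may dominate in your tissue too, so check before calling the pipelines equivalent. Marking again would leave any consistent bias hidden.

1. Cut oblique virtual sections from the atlas, remove incomplete end slices and match your section spacing.
2. At 25 µm per pixel, give each slice a random rotation under 2.5° and a shift under 10 pixels in each direction. Add warps from real registrations, vary the contrast and store all transforms.
3. Ask the same expert to place 20 scattered landmarks, blind to the transforms. Use those landmarks in the pilot brains too.
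4. Register the virtual stack with both pipelines.
5. Measure the expert and each pipeline against the true mapping, and report these errors beside the combined landmark scores. This is where a hidden difference between pipelines can show.
6. Set the expert's simulated error against your real scores. If it is also near 90 µm, those scores are probably at the expert's limit. If the real scores are much larger, look first for misregistration or ambiguous anatomy in the overlays. If they are clearly smaller, rework the simulation.

The simulated pipeline errors are probably optimistic, so do not use them as boundary margins for real neurons. If the fast pipeline is worse in simulation by enough to affect your counts, favour the slow one. If they are close, try sharper landmarks or fiducials in real tissue before committing the cohort to the fast one.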